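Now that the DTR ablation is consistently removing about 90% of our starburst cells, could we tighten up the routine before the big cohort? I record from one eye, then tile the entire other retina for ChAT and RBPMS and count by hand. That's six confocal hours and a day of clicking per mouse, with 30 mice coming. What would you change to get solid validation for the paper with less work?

Sample fixed fields and automate the counting. A consistent 90% loss doesn't need whole-retina tiling, and you should be able to get down to under an hour of imaging per mouse.

1. Use your existing tiles to validate the shortcut. Draw 8, 12 and 16 fields from them and keep the smallest number that matches the full counts to within about five percentage points of control density.
2. Expect to need about 12 fields, covering central, middle and peripheral retina in each quadrant. Set positions relative to the optic nerve head before viewing ChAT, with a fixed rule for replacing torn areas.
3. Image at 20x, with fields around 300 to 400 µm wide and 1.5 to 2 µm steps through the ganglion cell and inner nuclear layers. Count ON and OFF starbursts separately. A smaller crop is enough for the much denser RBPMS cells.
4. Segment RBPMS with Cellpose or StarDist, checking against blind hand counts on about 20 fields from both groups and aiming for agreement within 5 to 10%. Review ChAT detections in ablated retinas by eye, since debris matters when survivors are few. If automation proves fiddly, hand counting the sampled fields still saves most of the day.
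5. Take a quick low-power overview of every retina to catch spared patches, and tile fully only when one looks uneven. Your existing mosaics can supply the figure.
6. Report one density per mouse for each cell type, with an exclusion threshold set beforehand. Include DT-treated, DTR-negative littermates in each staining batch, and give the RBPMS difference with a confidence interval to show how much loss you can exclude.

With systemic DT, the fellow eye is a good proxy, which you can confirm by staining a few recorded retinas. With intravitreal DT, each eye is a separate lesion, so fix and count the recorded retina itself.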